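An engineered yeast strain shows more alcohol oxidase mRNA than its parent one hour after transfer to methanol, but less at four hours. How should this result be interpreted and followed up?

My best bet is that the engineered strain induces earlier and peaks earlier. It may then use up methanol sooner, or accumulate formaldehyde that depresses transcription. Two time points cannot distinguish a shifted peak from a response that is poorly sustained, and being below the parent at four hours need not mean its own level has fallen.

I would follow up in this order:

1. Replot both strains against one calibrator, such as the parent at one hour, and check that the reference gene is stable. Differences under twofold particularly need replication.

2. Run three independent cultures per strain, washed from mid-log precultures into 0.5% methanol at matched density. Sample at 0, 0.5, 1, 2, 4, 6 and 8 hours, normalising to ACT1 and a second stable reference. A similar but earlier peak indicates faster induction, while a raised starting level indicates derepression.

3. Measure growth, residual methanol and formaldehyde (Nash assay) in the same flasks. If methanol runs out, refeeding should restore expression. If formaldehyde builds up and growth slows, try 0.1 to 0.25% methanol with replenishment.

4. Freeze extra pellets at 4, 8 and 24 hours for alcohol oxidase activity, since the protein long outlasts its mRNA.

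If expression stays low despite normal growth and metabolites, measure the engineered gene's transcript and test an independent clone, as its promoter may weaken on methanol. Do this first if the activator gene MIT1 or MPP1 is expressed only from the GAP promoter. Activator made before the shift can give a head start, then fall below the parent's induced level. If so, add copies or restore the native promoter.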